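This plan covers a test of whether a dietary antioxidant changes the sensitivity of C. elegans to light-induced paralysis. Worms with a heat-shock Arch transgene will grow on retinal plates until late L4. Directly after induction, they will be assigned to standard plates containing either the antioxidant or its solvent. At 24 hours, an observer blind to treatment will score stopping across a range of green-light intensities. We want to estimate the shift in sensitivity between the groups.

**Design amendment.** Both treatment plates will also carry bacteria containing 500 µM all-trans-retinal. As drafted, the design would leave both groups essentially unresponsive and conceal any antioxidant effect. Retinal carried over from growth seems to become inadequate within about 6 hours, well before induced Arch reaches full effectiveness at around 12 hours. Recovery will take place in darkness at 20°C.

**Validity check.** Before comparing treatments, we will require that most supplemented solvent controls stop at 11–16 mW/mm² and that never-supplemented controls keep moving. Fluorescence will not substitute for this check, because it does not show loading. Nonresponders will receive fresh retinal for 3 hours, enough to load existing Arch, and be retested.

**Primary analysis.** We will fit stopping probability against log intensity and compare the two midpoints, accounting for variation among plates.

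**Contingency.** If retinal must be absent during scoring, we will withdraw it at 24 hours, since bound retinal sustains activity for at least a day. Depletion is inferred from sparse behavioral evidence, so any earlier withdrawal will require a pilot.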